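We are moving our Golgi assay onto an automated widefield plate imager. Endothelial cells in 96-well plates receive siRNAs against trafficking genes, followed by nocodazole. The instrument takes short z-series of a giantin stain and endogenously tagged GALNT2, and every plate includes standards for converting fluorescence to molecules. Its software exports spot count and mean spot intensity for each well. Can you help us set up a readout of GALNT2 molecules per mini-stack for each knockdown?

These spots form when microtubules are lost and the Golgi ribbon gives way to scattered mini-stacks. Separation need not go all the way to single units. In endothelial cells, expect that perhaps half the spots are stable pairs, each of which your imager logs once. Mean spot intensity is then 1 + f times the per-stack value, with f being the paired share, or about 1.5 times if stacks are equally loaded. A knockdown that merely changed pairing could look like a change in enzyme content.

Replace the well averages with an object-level pipeline:

1. Deconvolve the z-series and detect objects on giantin, with spot splitting switched off.
2. Export each object's major axis, L, and its integrated GALNT2 signal above background. Review thumbnails of kinked objects, which may be two stacks meeting at an angle.
3. Set the one-stack length, l, initially to 0.6 μm, and preferably refine it by electron microscopy. Check apparent sizes with beads of known diameter, since widefield blur can push singles over the 0.9 μm cutoff.
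4. Compute n = max(1, round(L/l)) for every object. Flag values of three or more as possible clumps or undispersed Golgi.
5. Apply your molecule calibration, calculate Σ molecules / Σ n over the accepted objects in each cell, and only then summarize by well.
6. Output the measured f for every well.

Experience elsewhere is mixed, and the one-half figure rests on narrow evidence, so validate a pilot plate first. Examine matched samples by super-resolution, because length cannot tell a pair from one enlarged stack, and do the same later for hits. Compare the readout with one restricted to n = 1. Objects with n = 2 should be about doubly bright, and wells where they are not need separate results for each class. Watch for compact, doubly bright spots, which could be pairs pointing along the optical axis. Lastly, record how much the results shift when you adjust l and the detection threshold.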